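Material that rides through a preparation with the target can make that target seem scarce or inactive.

An RNA-binding protein purified from bacteria may retain bacterial RNA, even after boiling in detergent. When tested for its ability to slow DNA in a gel, it performs poorly, probably because RNA already fills the site.

DNA for nanopore sequencing arrives in whatever liquid eluted it. One such buffer reportedly hampers library preparation, possibly because it contains azide, so a larger portion can work worse. Both preparations have been purified, yet may still carry something unwanted.

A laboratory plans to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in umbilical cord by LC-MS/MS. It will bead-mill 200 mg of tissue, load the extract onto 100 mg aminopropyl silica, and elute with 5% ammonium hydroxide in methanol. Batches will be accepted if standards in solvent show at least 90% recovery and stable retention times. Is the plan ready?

These acceptance tests never encounter the real sample, so substances that diminish its signal would go unnoticed.

| Target | Companion | Step at risk |
|---|---|---|
| Protein | Bacterial RNA | DNA binding |
| DNA | Elution buffer | Library reaction |
| EtG and EtS | Cord constituents | Probably ionisation |

With meconium, this eluent gives large interferences despite excellent recovery of standards. If cord behaves similarly, accepted batches could contain false negatives. Test this by comparing a spike in cleaned blank cord extract with one in solvent.

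There is no single contaminant to digest away, so pilot the fractionation that works for meconium:

- Elute EtS with 1 mL of 5:95 ammonium hydroxide/acetonitrile. Replacing methanol keeps EtG and interferences bound.
- Next remove interferences with 1 mL of 1% formic acid in methanol, rinse with methanol, and dry.
- Elute EtG with 1 mL of 3% formic acid in methanol, and evaporate it separately.
- Assay each fraction from spiked cord, and use a smaller or weaker acid wash if EtG escapes early.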